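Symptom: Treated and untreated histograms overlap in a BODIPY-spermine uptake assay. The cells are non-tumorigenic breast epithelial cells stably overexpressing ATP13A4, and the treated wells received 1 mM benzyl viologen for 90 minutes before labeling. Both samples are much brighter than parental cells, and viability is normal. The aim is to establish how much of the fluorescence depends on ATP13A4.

Likely cause: The blocker is ineffective in these cells. Benzyl viologen can reduce native uptake in a breast cancer line yet spare uptake driven by overexpressed ATP13A4. It may target an upstream step that varies between cell types, although that is unproven. Subtracting treated from untreated fluorescence would therefore hide a large transporter contribution.

Remedy: Switch to methylglyoxal bis(guanylhydrazone), or MGBG, which competes with polyamines for uptake.

1. Plate parental, wild-type ATP13A4 and catalytically dead D486N cells, using heat-inactivated serum without aminoguanidine.
2. Give each line 10 µM MGBG or vehicle for 30 minutes.
3. Add 1 µM BODIPY-spermine for two hours, wash, and record background-subtracted mean fluorescence.
4. Take wild-type vehicle minus mutant vehicle as the ATP13A4-dependent signal.

Verification: MGBG should dim the wild-type cells and barely affect the other two lines. Check viability, because overexpressers are sensitized to it. The block may be partial and MGBG is not specific to ATP13A4, so base the attribution on the mutant comparison. The evidence comes from one cell background, so test both drugs in any new line.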